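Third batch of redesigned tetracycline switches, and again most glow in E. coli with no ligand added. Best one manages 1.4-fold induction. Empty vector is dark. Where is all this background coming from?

Most likely the background is real expression from switches that never fold into a tight off state. The dark empty vector rules out autofluorescence, and three leaky batches suggest a shared design problem. These are the causes I would consider, likeliest first:

- The off structure loses the folding competition. The tetracycline aptamer is largely preformed without ligand, so it can hold the switch on by itself. Weaken its closing stem by a pair or two, or strengthen the terminator or the helix masking the ribosome binding site. A terminator also needs a good U tract, ideally seven or eight residues.
- Expression bypasses the switch. A cryptic promoter in the insert, or a second in-frame start with its own ribosome binding site, would ignore the ligand. Inspect the regions all your designs share and mutate any candidates.
- Expression is too strong. A strong promoter on a high-copy plasmid makes a modest leak bright. A weaker promoter or p15A backbone will reduce it, though fold induction may not improve.

Before a fourth batch, make three controls from your best construct: one without its promoter, one locked off by removing the competing aptamer strand, and one locked on by disrupting the repressing stem. If the promoterless version glows, you have another source of transcription. If it is dark but the locked-off version glows, the repressing element is weak or translation starts beyond it. If both are dark, the aptamer is winning the competition, so vary the overlap one base pair at a time.

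Run these beside the original across roughly 0.01 to 1 µg/mL fresh tetracycline, recording growth as well as fluorescence. Normalise to the locked-on control at each dose, because tetracycline inhibits translation and your 1.4-fold may understate the switching.

If tuning fails, randomise six to eight linker bases and screen for cells that are dark without ligand, then bright with it. That is often quicker than further individual redesigns.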